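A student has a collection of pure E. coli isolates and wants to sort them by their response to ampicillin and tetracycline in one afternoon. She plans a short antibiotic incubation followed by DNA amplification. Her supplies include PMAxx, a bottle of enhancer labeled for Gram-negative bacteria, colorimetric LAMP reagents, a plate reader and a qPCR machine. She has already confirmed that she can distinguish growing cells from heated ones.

Question 1. Which comparison must she make before testing any unknown isolate?

She must compare dye conditions on antibiotic-exposed strains of known resistance and susceptibility, separately for each drug. Loss of signal shows that dye got in, which does not prove death. Following ampicillin, the enhancer can extinguish a resistant strain's signal. Growing and heated controls conceal this because drug-free cells tolerate the additive. Following tetracycline, the risk reverses, and susceptible cells can keep their signal if enhancer is absent.

Question 2. How should she carry out and score that comparison?

She adjusts both strains to approximately 10^7 CFU/mL and incubates them at 37°C for 30 minutes, with and without drug. Final concentrations are 16 µg/mL for ampicillin and 8 µg/mL for tetracycline. Each suspension is split three ways, receiving no dye, 25 µM PMAxx, or that dye with 1× enhancer. Tubes spend 10 minutes in the dark and another 10 illuminated on ice. Heat-killed and no-template controls accompany them into LAMP.

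Her signal-to-noise ratio is (sample absorbance − blank)/(no-template absorbance − blank). Anything more than two standard deviations above the mean no-template ratio is positive. The right condition holds exposed resistant cells near the live value while exposed susceptible cells become negative. She should anticipate PMAxx by itself for ampicillin and PMAxx with enhancer for tetracycline. On qPCR, ΔCt, meaning Ct with dye minus Ct without, should be live-like for the exposed resistant strain and greater for the susceptible strain.

Question 3. When can she trust a result?

Both exposed strains must behave correctly in that same run. A failed control, or an ampicillin negative obtained with unvalidated enhancer, means "indeterminate," followed by a corrected repeat and broth microdilution. Other calls stay presumptive until validated locally, since the evidence is slim and false susceptibility remains possible. She cannot assume these settings suit other drugs, species, resistance mechanisms, mixtures or sparse samples.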